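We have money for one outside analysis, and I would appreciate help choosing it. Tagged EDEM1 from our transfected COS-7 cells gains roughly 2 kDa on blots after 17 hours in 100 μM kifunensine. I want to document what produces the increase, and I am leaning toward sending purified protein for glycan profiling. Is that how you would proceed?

Spend one gel before spending the money. Profiling could find extra mannose yet miss another contributor, because prolonged treatment can slow overexpressed EDEM1 in a way that outlasts N-glycan removal. Its sluggish signal cleavage may be further delayed, adding about the same mass as the sugars, though this remains conjecture. Since the effect's generality is uncertain, compare your own denatured samples, treated and untreated, with and without complete PNGase F digestion. If the digested bands comigrate, order the profiling. If they stay apart, choose N-terminal mass spectrometry to look for the signal sequence.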